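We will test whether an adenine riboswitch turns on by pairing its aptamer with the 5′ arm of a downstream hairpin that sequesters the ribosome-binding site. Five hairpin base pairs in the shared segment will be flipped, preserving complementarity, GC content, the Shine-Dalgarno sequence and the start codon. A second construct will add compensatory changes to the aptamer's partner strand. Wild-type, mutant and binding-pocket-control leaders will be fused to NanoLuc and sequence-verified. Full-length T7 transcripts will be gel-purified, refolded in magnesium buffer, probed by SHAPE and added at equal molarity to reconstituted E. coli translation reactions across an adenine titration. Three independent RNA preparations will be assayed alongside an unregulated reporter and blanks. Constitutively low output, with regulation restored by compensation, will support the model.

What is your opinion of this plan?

We can draw three strands here: the aptamer's partner strand, the shared 5′ arm, and the 3′ arm on the ribosome-binding side. In the model, the first and third compete for the second. Flipping five hairpin pairs keeps the hairpin intact but spoils the shared arm's match to the aptamer, so the mutant should stay off. Changing the partner strand then restores the competition and should restore regulation. The predictions therefore follow from the model.

Could the mutant be low for a duller reason? Flipping pairs alters stacking even at constant GC content, and changes near the ribosome-binding site can affect initiation. However, the compensated construct carries exactly the same hairpin. If that hairpin were simply locked shut or untranslatable, regulation would be unlikely to return. Unintended folds are also possible, but SHAPE should reveal substantial rearrangements.

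We should also ask whether the changes damage adenine binding, since the aptamer's closing stem adjoins the pocket and some base identities there matter. That could prevent rescue even if the model were right. It would leave a failed rescue ambiguous, but it is unlikely to manufacture a successful one, and we are claiming support only if rescue occurs.

Then there is the use of refolded, full-length RNA. This would be worrying for a switch that makes an irreversible choice during transcription. Here we are testing access to a ribosome-binding site, and translational adenine switches can respond after synthesis is complete. The wild-type titration checks that directly under our conditions. Equal RNA input in a reconstituted system removes transcriptional differences and most decay, while the pocket control and unregulated reporter expose any effect of adenine on translation or NanoLuc itself.

I would go ahead as planned, and I am fairly confident in the logic. If we see constitutively low output, restored regulation on compensation and matching SHAPE patterns, the risk that something other than the proposed pairing explains all three is small.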